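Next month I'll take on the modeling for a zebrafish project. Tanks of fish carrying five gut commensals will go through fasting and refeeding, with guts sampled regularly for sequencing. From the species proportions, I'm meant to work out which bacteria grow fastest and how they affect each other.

Ordinarily I'd fit log-ratio Lotka-Volterra equations, but they assume constant load. Large swings can erase agreement with absolute-fit growth rates while mostly sparing interactions. That's unestablished in fish, resting on one antibiotic-treated mouse dataset.

So I'll measure bacteria per gut, fit both models with ridge, and compare parameters relative to the same reference species. If load divided by its mean has variance near or above 1, an informal limit, I'll leave log-ratio growth rates alone. Regardless, I'll interpret only parameters that agree and survive dropping tanks and changing penalties.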